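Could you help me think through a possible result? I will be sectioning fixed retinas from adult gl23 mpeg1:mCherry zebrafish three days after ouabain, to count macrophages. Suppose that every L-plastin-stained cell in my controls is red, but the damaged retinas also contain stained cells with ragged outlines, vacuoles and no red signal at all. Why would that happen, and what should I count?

This reporter can miss macrophage-like cells early after ouabain despite complete labelling in controls, and nobody knows why. They may be macrophages that switch it on late or turn it down, other leukocytes, or cells too faint to detect in thin sections. Whatever the reason, requiring red signal drops cells from your injured group only. Count every nucleus surrounded by L-plastin in both groups, ignoring mCherry. Report the totals as leukocytes, and call them macrophages only as far as their morphology or a second marker such as mfap4 allows.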